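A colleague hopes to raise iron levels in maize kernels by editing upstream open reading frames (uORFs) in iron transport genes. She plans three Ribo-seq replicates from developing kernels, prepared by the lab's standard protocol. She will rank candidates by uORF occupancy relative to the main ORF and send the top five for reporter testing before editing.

Widen the monosome RNA gel slice to about 20–38 nt, and test whether the shortlist depends on read length. Maize ribosomes produce a 21–25 nt footprint class that a standard 27–36 nt slice leaves behind. Since these reads can be overrepresented early in an ORF, short uORFs probably score too low without them. The error might be trivial, and recovering them does not guarantee a truer ranking. Their contribution, generally small, is inconsistent from lab to lab, so her own kernels must settle the matter.

She should first locate the two classes from read-end plots at stop codons. A short leader read should count only when it falls inside a uORF and in frame, because some could reflect protection by other proteins or RNA structure. Long reads and main ORFs get the same filter, with starts and stops included.

The key comparison is two rankings per replicate, both from raw counts: one using every footprint, and one using just 27–36 nt reads. If the top five reproducibly change, she should report short, long and combined scores and test candidates from both rankings. If they stay put, she should record the window and advance those five.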